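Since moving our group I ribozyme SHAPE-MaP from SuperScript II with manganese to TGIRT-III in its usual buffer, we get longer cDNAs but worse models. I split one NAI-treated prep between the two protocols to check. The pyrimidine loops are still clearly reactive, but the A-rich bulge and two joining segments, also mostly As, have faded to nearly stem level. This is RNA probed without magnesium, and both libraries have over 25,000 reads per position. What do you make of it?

My best bet is that TGIRT-III in its usual buffer is underreporting NAI adducts at adenosines. With this combination, A can be the weakest of the four bases, even though it responds strongly in other SHAPE protocols. Splitting one prep rules out differences in folding or modification, and your depth is ample. The mechanism is uncertain, but if TGIRT copies those adducts correctly or stops at them, no mutation is recorded, and the folding program takes the quiet As as evidence of pairing.

To confirm, compare treated minus DMSO mutation rates by base for the two enzymes, before normalization. Expect a selective drop at known unpaired As, and check the Gs too. Also separate mismatches from deletions and make sure both were counted identically, since a filtering difference could be fixed by reanalysis.

For this ribozyme, I'd go back to SuperScript II with 6 mM MnCl2 for three hours at 42 °C, using overlapping amplicons if length is limiting. You can model from the SuperScript library you already have.

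If you need TGIRT's longer reads, normalize each base separately, provided paired and unpaired As still separate. Otherwise, rescaling only amplifies noise, so set the As to no data (−999) and cover them with DMS, which TGIRT reads well. Keep a correction only if it improves agreement with the known helices. When judging the new models, remember that without magnesium the tertiary contacts and the P3/P7 core may not form, so even good data may depart from the native structure.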